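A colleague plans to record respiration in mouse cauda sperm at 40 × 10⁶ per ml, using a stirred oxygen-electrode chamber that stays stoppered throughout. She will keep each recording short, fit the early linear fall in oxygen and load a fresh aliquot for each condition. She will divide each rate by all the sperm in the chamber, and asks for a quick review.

Expecting oxygen to run out at this density would be misplaced in a Seahorse XFp. There, the measuring chamber reopens, oxygen recovers fully during mixing and waiting, and unattached mouse sperm give steady rates.

Her chamber stays stoppered, however, so nothing replaces the oxygen consumed, and a long recording would exhaust it. Short recordings, early slopes and fresh aliquots are the right precautions. Her denominator is also correct, because the electrode follows oxygen in the entire stirred volume. She should proceed as planned.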